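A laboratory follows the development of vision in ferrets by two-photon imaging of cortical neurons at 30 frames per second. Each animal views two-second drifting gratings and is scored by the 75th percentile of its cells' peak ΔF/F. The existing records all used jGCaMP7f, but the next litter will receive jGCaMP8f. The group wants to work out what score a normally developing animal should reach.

Start with one spike, which adds a transient of height A that decays with time constant τ. In a simple linear model, sustained firing at rate r builds to a mean level of A × r × τ. A larger A can therefore be outweighed by a shorter τ.

Next, sample that signal. A cell visited a delay d after a peak shows exp(−d/τ) of its height, and d can reach 33 ms. Fast decay loses amplitude twice.

The score thus depends on indicator, stimulus and frame rate together, which gives the rule:

New norm = old norm × (new indicator's score / old indicator's score, under matching conditions).

In anaesthetized mouse V1 with these gratings at 30 Hz, expect ratios to jGCaMP7f of roughly 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, although all three have larger A. How much each mechanism contributes is unsettled.

For ferrets, treat 0.4 as a first guess. Measure the ratio in healthy, age-matched animals with identical analysis, and take normal limits from the jGCaMP8f animals' individual scores.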